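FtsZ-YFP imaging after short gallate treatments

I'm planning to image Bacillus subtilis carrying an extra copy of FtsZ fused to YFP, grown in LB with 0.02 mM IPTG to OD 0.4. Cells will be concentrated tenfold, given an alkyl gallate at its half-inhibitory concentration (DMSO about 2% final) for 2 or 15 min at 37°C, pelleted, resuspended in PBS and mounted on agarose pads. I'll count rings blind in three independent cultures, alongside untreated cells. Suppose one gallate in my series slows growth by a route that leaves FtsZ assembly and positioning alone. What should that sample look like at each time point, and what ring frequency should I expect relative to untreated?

Your exposures sit between two timescales. FtsZ subunits exchange in roughly ten seconds, so an assembly inhibitor can disrupt rings within two minutes, whereas doubling takes roughly 25 minutes. Halving growth would put cells only about 0.04 of a cycle behind at two minutes and 0.3 behind at fifteen. Because ring formation and completion both slow, the fraction carrying rings should shift only modestly.

I would also consider oxygen. At OD 4, cells can consume the roughly 0.2 mM dissolved supply in about a minute, and loss of membrane potential can disturb rings. This matters mainly in a static tube or waiting pellet, and it would affect your controls too. Shake a small volume, mount promptly, and give untreated cells the same handling and 2% DMSO.

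You should see normal-length cells with sharp midcell bands at both times, without increased diffuse fluorescence or misplaced foci. Expect ring frequency to be essentially equal to untreated at two minutes, and equal or slightly lower at fifteen. Slower growth alone would not produce wholesale ring loss this quickly.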